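## Unfed larvae with full guts

When you compare growth between unfed larvae in water and siblings kept out of it, withholding food may not ensure fasting. In the foam-nesting frog *Leptodactylus fragilis*, larvae taken from the nest at about 12 days old (Gosner stage 28) have guts full of brown material, with signs of feces, after two days in apparently clean water. They show no visible yolk and are larger than same-age siblings building foam on land, whose guts are still packed with yolk. Crediting the whole size gap to yolk use assumes that both groups live on yolk alone, which size cannot tell you.

## What the brown material means

The larvae probably swallow something in the water, though the material could be their own waste. Either way, faster yolk use probably contributes to their growth. Incidental feeding is one possible further contributor, and would make yolk conversion look more efficient than it is; water uptake is another. The groups also differ in foam-making effort, crowding and waste buildup, so the size gap belongs to the whole change of conditions.

## Inspecting the guts

Photograph both groups from below, recording yolk and other gut contents separately. Sample when you split the siblings and at matched ages within the first two days, to see whether the size gap comes before the brown material.

If material appears, smear gut contents from both groups and view them under a compound microscope. Algae, fibers or grit found only in aquatic larvae show ingestion, though not that it adds growth. If the material is shapeless, repeat with rinsed larvae kept singly in sterile-filtered water. Its absence points to an outside source; persistence could mean their own waste or microbes they carried in. If the source is outside, try rinsing and filtering first to keep larvae fasting. Recheck the guts afterward.

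## Where this applies

Don't assume that this gut filling carries over to younger hatchlings, other frogs or fish; check first. You can treat *L. fragilis* larvae in their own foam in bare dishes as non-feeding to about 18 days old, and likewise any larvae whose mouths and guts remain nonfunctional. Body measurements suffice if you claim only that larvae end up larger in water.

## Deciding what to claim

Base yolk-conversion claims on dry masses taken before anything other than yolk appears in the gut. If unexplained contents are already present, or you cannot look, report the larger size in water and name both yolk use and incidental feeding as possible contributors.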